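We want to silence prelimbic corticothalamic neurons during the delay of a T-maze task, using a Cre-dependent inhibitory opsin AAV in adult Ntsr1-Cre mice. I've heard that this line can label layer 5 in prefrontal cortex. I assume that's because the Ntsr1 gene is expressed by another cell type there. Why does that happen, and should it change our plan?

A Cre line's layer specificity in one cortical area does not guarantee the same specificity in another. Ntsr1-Cre is restricted to layer 6 in primary motor cortex, but labs disagree about medial prefrontal cortex. The pattern associated with founder GN220 is a modest number of layer 5a cells that densely innervate nucleus accumbens, with nothing in layer 6. The pattern associated with a line listed as GN209 is mostly layer 6, with dense mediodorsal thalamic axons and scattered layer 5 cells.

Your explanation is reasonable, but those patterns don't establish it. The gene might mark another cell class in higher-order cortex, or the transgene might depart from the gene's own expression. Nor would I take it as settled that the founders account for the difference between labs.

The risk for you is silencing an accumbens pathway and attributing the maze errors to thalamic output. Before training any animals, do the following.

1. Establish from the colony records which founder you have, and test the mice whichever it is.
2. Inject a Cre-dependent reporter across the deep prelimbic layers of two or three adults. Inject motor cortex too, where ordinary layer 6 labeling argues against a problem with the mice or virus.
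3. Amplify the reporter with an antibody, since unstained sections hide fine axons and some somata.
4. Stain calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. The gap between the calbindin and Ctip2 bands is layer 5a.
5. Count cells within and above layer 6, and image both mediodorsal thalamus and accumbens. If fewer than about 100 cells are labeled, repeat the injection before declaring a projection missing.

If layer 6 and thalamus dominate, run the task and describe the silencing as mainly corticothalamic. If layer 5 and accumbens dominate, put FoxP2-Cre through the same steps and build the cohort from that line.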